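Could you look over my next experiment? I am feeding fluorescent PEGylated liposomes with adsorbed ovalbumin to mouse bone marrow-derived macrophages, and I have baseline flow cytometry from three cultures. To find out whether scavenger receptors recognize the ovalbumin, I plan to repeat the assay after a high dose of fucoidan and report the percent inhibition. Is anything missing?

Add liposomes without ovalbumin. Saturating fucoidan can boost uptake of protein-free particles, which could cancel out the inhibition you hope to measure. This is known only for polymersomes in serum-free RAW 264.7 cells, so check your own system.

Give washed, serum-free cultures plain or coated liposomes, each with and without fucoidan. For each culture, divide the background-subtracted treated median by its vehicle counterpart. Compare the two ratios through the coating-by-fucoidan interaction on log fluorescence. If plain uptake climbs, a drop in coated uptake supports recognition, and even an unchanged signal may conceal blockade.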